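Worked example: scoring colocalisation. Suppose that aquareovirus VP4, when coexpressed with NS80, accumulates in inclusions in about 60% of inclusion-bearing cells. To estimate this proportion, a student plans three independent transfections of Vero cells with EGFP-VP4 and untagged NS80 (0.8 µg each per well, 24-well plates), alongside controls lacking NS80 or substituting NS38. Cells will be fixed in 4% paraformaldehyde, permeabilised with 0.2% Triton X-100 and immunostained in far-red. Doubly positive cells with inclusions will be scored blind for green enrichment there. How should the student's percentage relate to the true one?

I'll start with the label, since the student is really scoring EGFP. Could NS80 inclusions collect the tag regardless of VP4? Omitting NS80 or substituting NS38 tests whether the fusion clumps without NS80, but neither tests that possibility directly. To inflate the score, though, EGFP would have to become visibly more concentrated in inclusions than in the surrounding cytoplasm in many cells. It is a small, soluble protein that normally stays diffuse, and merely entering an inclusion would not count as enrichment. Its weak dimerisation offers no bridge to NS80, which is untagged. A well with free EGFP and NS80 would document this cheaply, but I have no reason to expect substantial trapping.

Next I wonder about the fixative, detergent and washes. Triton could extract soluble VP4 and leave the inclusions looking artificially bright. That would require poor fixation, however, and here 4% paraformaldehyde crosslinks the proteins first while preserving useful EGFP fluorescence. Subsequent treatment with 0.2% Triton and buffer should leave the pattern largely intact.

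Then there are the antibodies. They may stain only the rim of a dense inclusion, but a rim still locates it, and the green signal needs no antibody access. Far-red dye is also spectrally distant enough that it should not create green enrichment with ordinary filters. As for the transfection, cells that received only one plasmid are excluded by scoring doubly positive cells, so the denominator matches the population of interest.

I would expect the student's percentage to be close to the true value, about 60% of coexpressing, inclusion-bearing cells, with no substantial bias in either direction. If 100 cells were scored per transfection, counting alone would give a standard error of roughly five percentage points for each.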